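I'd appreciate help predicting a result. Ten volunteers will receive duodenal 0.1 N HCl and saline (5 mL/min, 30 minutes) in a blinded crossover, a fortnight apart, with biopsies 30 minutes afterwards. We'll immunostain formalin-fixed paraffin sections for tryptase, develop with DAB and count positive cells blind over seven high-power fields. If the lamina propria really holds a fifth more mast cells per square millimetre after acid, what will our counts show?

Consider a mast cell in the lamina propria. For 30 minutes acid passes over the epithelium above it, and nerve signals or local mediators may prompt it to secrete. It then has another 30 minutes, too little to rebuild its granules, before biopsy and formalin fix its remaining tryptase in place.

Could it become invisible? It would have to lose nearly all its tryptase, because a partly emptied cell still counts as one. Cancelling a 20% increase would require about one cell in six to fall below detection. Tryptase is very abundant, DAB detection is amplified, and a brief physiological stimulus should mostly cause partial release. Paler cells with some extracellular staining are plausible, but disappearance on that scale is unlikely.

The cell's surroundings might also swell, spreading cells apart, but the assumed increase is already per square millimetre, so any such dilution is included. A fortnight should be ample for recovery between visits.

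The counts should therefore be about a fifth higher after acid, for example 240 against 200 cells per square millimetre, provided they are expressed per area of lamina propria. Individual pairs will scatter, and some may reverse, so ten volunteers may show the rise without reaching statistical significance.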